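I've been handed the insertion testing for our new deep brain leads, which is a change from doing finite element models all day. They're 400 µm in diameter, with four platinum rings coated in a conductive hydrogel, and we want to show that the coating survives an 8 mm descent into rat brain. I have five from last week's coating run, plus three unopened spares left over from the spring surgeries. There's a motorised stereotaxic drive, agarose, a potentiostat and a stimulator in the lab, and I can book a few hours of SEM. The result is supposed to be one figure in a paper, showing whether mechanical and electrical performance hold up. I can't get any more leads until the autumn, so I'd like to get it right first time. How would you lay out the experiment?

I'd measure each lead before and after insertion into 0.6% agarose made in PBS, so each is its own control. Use the five new leads for the figure. The spares differ in age and possibly sterilisation, so use one for rehearsal, one as a soaked but uninserted control, and one deliberately scraped to show that you can detect damage.

Soak the leads in PBS until impedance stabilises, then photograph every ring wet. Record impedance from 1 Hz to 100 kHz, voltammetry from −0.6 to +0.8 V against Ag/AgCl at 50 mV/s, and voltage transients at your intended pulse settings. Find the charge injection limit by raising current until polarisation reaches −0.6 V.

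Then sterilise the five as for surgery, rehydrate and remeasure. Drying and ethylene oxide can lower the injection limit of PEDOT/PVA-taurine coatings even when charge storage looks unchanged. Yours may differ, but a sterilised baseline avoids blaming any such loss on insertion. Take three baselines, remounting each time, and set pass criteria beforehand, such as no delamination and under 20% electrical change.

Insert 8 mm into fresh gel at surgical speed, around 0.1 mm/s if unspecified, matching the surgical hydration state and any guide cannula. Wait five minutes, withdraw, rinse and remeasure, checking the track for fragments. Agarose only approximates tissue, so follow with fresh cadaver brain if available. Otherwise, limit your claim to a phantom.

Leave SEM until last, including the uninserted control, because drying can itself crack hydrogels.

For the figure, show matched photographs, a representative SEM image, and paired impedance, charge storage and injection limit values. Your sample size is five, since rings on one lead aren't independent.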